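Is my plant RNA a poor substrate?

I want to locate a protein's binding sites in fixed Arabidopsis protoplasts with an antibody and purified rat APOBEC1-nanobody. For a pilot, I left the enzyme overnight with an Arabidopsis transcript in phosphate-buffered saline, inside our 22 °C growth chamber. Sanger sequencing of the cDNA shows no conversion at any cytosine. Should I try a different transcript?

Best answer: Drop the final NaCl to about 20 mM, counting the enzyme's storage buffer, and incubate for 16 hours at 37 °C. Even 75 mM salt or cooling to 25 °C can erase the Sanger signal, whatever the RNA. Success means only about a quarter of molecules edited at good sites.

Save ice-cold saline for binding and washing the protoplasts, where it reversibly pauses editing. Then rinse twice in cold low-salt buffer and warm overnight.

Reports differ between labs, so verify this with a 20–150 mM salt series and a no-enzyme tube.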